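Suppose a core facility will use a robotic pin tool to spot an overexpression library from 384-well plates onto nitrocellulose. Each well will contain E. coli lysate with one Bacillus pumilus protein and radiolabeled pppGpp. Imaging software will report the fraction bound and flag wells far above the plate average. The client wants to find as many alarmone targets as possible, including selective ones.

What could a single competitor-free run overlook?
It could overlook a real target just below threshold that would rank highly with GTP present.

What should the robot do?
It should spot every lysate with and without 100 µM unlabeled GTP. Flag wells over 2.5 standard deviations above the plate mean in either condition.

Is a gain assured?
No. It is known for one target in another library, and could reflect either lower background or variation between runs. Run both passes here, and verify hits from each with purified protein.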